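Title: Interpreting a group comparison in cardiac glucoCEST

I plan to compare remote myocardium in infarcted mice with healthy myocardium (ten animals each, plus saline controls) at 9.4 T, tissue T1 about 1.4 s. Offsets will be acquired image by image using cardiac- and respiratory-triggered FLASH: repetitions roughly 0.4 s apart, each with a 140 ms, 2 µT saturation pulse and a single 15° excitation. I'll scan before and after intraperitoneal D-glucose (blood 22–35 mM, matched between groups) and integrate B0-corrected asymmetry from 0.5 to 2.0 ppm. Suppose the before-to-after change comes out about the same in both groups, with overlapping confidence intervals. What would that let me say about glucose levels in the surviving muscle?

The natural reading is that, with blood glucose matched, the glucose load raised tissue glucose by about the same amount in remote and healthy myocardium.

That would fail if the sequence were nearly blind to glucose, because both groups would then look alike whatever their concentrations. A 140 ms pulse does seem short against a T1 of 1.4 s. However, the water doesn't recover between pulses. Over a 0.4 s repetition, the fraction of saturation surviving relaxation is exp(−0.4/1.4), or about 75%, and the 15° excitation only lowers that to about 73%. Since you acquire a whole image at one offset, successive pulses build on each other and reach a steady state within roughly ten repetitions, or four seconds. With ordinary linear ordering, that is well before the centre of k-space.

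The accumulated effect could be up to about 3.6 times that of one pulse, though direct water saturation and magnetization transfer will reduce it. Hydroxyl protons also exchange thousands of times per second, so they turn over many times within each pulse. As a rough estimate, a rise of several millimolar in tissue should give a few tenths of a percent of the water signal or more, which is small but ordinary for glucoCEST. The pulse length is therefore no reason to discount the result, and your saline animals will show how far the response stands above drift.

So the natural reading holds. You could report that surviving muscle showed a glucose-induced signal increase similar to that of healthy muscle, consistent with a similar rise in tissue glucose. Give the between-group difference with its own confidence interval, since that, rather than the overlap, shows how large a difference ten animals per group can exclude. The statement applies to the rise in combined vascular, interstitial and intracellular glucose, as the resting level has been subtracted out.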